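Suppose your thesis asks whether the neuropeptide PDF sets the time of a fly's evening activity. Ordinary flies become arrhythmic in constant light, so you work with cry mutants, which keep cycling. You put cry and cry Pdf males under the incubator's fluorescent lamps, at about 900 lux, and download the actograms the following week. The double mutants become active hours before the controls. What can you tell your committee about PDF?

You can tell them that activity peaked earlier at 900 lux. It is tempting to say that losing PDF advances activity, but dim those lamps and the same stock may look delayed. These animals still have eyes, and with PDF gone, brightness can move their peak by many hours while scarcely touching the controls. We do not yet know the mechanism.

So make brightness part of the design. Put about thirty flies of each genotype under 30, 300 and 1,000 lux, with everything else equal. Fit a cosine to each fly's second day, before the mutant rhythm fades, and take the peak. Average those times on a circle, and subtract control from mutant. Add twelve, reduce modulo twenty-four, and subtract twelve. A negative answer means earlier.

Now resample the flies to ask whether the answer changes with the light. Show period and rhythmicity alongside it, because a fast rhythm also brings peaks forward. Then do it all again. You have earned the word "advance" only when the sign stays negative across the range.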